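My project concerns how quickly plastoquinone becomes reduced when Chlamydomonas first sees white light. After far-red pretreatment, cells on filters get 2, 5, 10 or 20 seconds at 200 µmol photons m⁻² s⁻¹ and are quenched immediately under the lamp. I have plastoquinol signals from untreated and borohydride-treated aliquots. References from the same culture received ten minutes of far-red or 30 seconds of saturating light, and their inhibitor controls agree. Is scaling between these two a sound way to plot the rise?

It is sound for these samples. The thing to check is whether the treatment lasts much longer than the reduced reference. After minutes of illumination, Chlamydomonas can reduce more plastoquinone than a brief saturating exposure does, probably because stored plastoquinone exchanges with the active pool. Your longest exposure is 20 seconds, within the 30 seconds covered by your reference, so both probe the same rapidly accessible pool.

1. Obtain F for each extract by dividing the untreated plastoquinol signal by the borohydride-treated signal.
2. Average the far-red replicates to get F_ox and the saturating-light replicates to get F_red.
3. Plot 100 × (F − F_ox)/(F_red − F_ox) against time, and read it as percent reduction of the photoactive pool.
4. Carry the uncertainty of both references into the error bars, and list the F values and lighting details with the figure.

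Your inhibitor controls already support the two endpoints, so you need no further calibration for this culture. Spend your effort on consistent quenching, since a one-second delay matters at the earliest points.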